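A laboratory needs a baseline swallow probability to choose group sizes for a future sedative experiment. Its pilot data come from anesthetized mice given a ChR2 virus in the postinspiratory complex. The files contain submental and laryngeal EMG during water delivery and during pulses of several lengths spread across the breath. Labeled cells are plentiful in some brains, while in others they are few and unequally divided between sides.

Begin with what sets burst duration, D. A fully triggered swallow runs its own sequence, so D is nearly independent of pulse length, T, and activity outlasts brief pulses. The submental muscles peak first, making L = laryngeal peak time − submental peak time positive.

Sparse, unequal recruitment may instead drive both muscle groups without fully engaging that sequence. Activity sustained by light should stay within the pulse and grow with T. Its peaks can also reverse, although that is a tentative observation to check against each animal's water swallows.

Therefore, fit D = a + bT for each mouse and pattern. Swallows have L > 0 and b near zero. Clear, pulse-confined bursts on both channels with L < 0 and b > 0 form an atypical mixed class. Mainly laryngeal responses and failures complete the four classes.

With S swallows and M mixed responses in N trials, counting all paired bursts gives (S + M)/N, overstating the baseline by M/N. Base the group sizes on S/N, and list mice with mixed responses separately.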